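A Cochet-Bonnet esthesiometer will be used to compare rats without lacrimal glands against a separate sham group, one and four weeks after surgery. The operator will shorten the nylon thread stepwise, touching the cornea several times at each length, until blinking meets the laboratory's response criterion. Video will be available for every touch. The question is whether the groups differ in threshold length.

Start from how a threshold arises. A longer thread presses more gently, and the threshold is the longest length L at which enough touches count as responses.

Let p(L) be the fraction of touches with a blink during pressure, and q(L) the fraction with a blink only just after withdrawal. Accepting any blink gives p(L) + q(L). This sum meets the criterion at the same length as p(L) or a longer one. A group with many withdrawal blinks could thus appear more sensitive despite responding less during pressure.

With von Frey testing, that reversal occurs in male Wistar rats one week after both glands are removed, relative to the opposite eye. It isn't established for this instrument or for separate controls, so test for it.

Record the two phases separately, using a constant hold and withdrawal window. Keep shortening until pressure blinks alone meet the criterion, noting eyes that never do. Tabulate pressure, withdrawal and either-phase percentages, and compare withdrawal blinks with equally long untouched intervals.

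Derive both thresholds at each visit. If they rank the groups alike, declare your rule and continue. Otherwise present both, and don't claim hypersensitivity from the any-blink threshold alone.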